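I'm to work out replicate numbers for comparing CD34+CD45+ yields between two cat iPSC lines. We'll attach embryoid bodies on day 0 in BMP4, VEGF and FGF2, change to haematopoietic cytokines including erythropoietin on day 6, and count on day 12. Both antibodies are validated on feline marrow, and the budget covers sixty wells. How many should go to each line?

Antibody cross-reactivity would be most people's worry, but the feline validation covers that.

What bothers me is resting everything on one endpoint in a changing system. Early differences can be wiped out before it arrives. Antibiotics alter the bacteria in fish-tank water, yet soon after dosing stops the water resembles controls, possibly through flushing. Our day 12 could be like that late water sample, making different lines look equally poor however many wells I use.

I have a specific reason to suspect this. In dog cultures on this protocol, double-positive cells appear on days 6–7, with the first round cells, and can vanish by day 9 while floating cells go on increasing. The reason is unknown, and I can't assume that cats keep the same calendar.

I'll therefore spend twenty-four wells on timing first: both lines, in duplicate, daily on days 5–9 and again on day 12. Yield will be viable cells times the double-positive fraction. If cats resemble dogs, that should show a peak near day 7. I'll then divide the remaining thirty-six wells equally between lines, across independent differentiations, sampling each line's peak day and the day on either side.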